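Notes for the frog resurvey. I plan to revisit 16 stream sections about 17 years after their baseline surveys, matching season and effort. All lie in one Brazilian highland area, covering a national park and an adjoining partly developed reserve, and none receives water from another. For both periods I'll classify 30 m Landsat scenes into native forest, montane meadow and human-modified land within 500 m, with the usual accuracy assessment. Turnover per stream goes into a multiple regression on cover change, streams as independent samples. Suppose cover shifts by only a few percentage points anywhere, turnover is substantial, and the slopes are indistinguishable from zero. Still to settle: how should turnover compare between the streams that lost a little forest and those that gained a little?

Let's put forest change on the horizontal axis and turnover on the vertical. We have 16 points squeezed into a few percentage points either side of zero, sitting high on the plot with no discernible tilt.

Could shared land cover among neighbouring streams mislead us? Separate drainage doesn't guarantee independence, since frogs move overland and nearby buffers may overlap. But positive spatial correlation usually makes standard errors too small and produces false associations, and we have found none. To conceal a real effect, some spatial trend would have to oppose it and nearly cancel it, and nothing here suggests that.

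We should also ask whether the losses and gains are real. A few percentage points is comparable to ordinary Landsat classification error, so some streams may sit on the wrong side of zero. That flattens slopes and limits what we can learn about forest effects. It also makes the two groups even more alike, and such small changes would need an unusually steep biological response to drive substantial turnover.

So we should expect similar, substantial turnover in streams that lost a little forest and those that gained a little, with no detectable difference between them. The measured cover changes don't explain the turnover, which could reflect natural population fluctuations, imperfect detection or other environmental changes over 17 years. We can report that communities differed between surveys despite nearly stable cover, while leaving open what substantial forest loss would do.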